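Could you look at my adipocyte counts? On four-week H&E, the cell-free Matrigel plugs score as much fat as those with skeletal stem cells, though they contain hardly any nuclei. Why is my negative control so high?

You're probably counting leftover Matrigel, which can persist for weeks as clear, round spaces that look like fat on H&E. Bubbles and processing shrinkage add similar holes. With hardly any nuclei, those spaces are unlikely to be adipocytes, and they may be inflating your stem cell counts too.

Stain both groups for perilipin 1, with an identically processed fat pad as the positive control. Real adipocytes have a positive rim, whereas gel pockets and holes don't. Until then, look at high power for thin membranes, flattened peripheral nuclei and neighboring capillaries, but don't report the spaces as fat.

If the spaces are positive, check that your outline excludes adjacent host fat. Host adipocytes can also grow into Matrigel, particularly with added FGF2, and you'd need a donor marker to distinguish them.

Recount only perilipin-positive cells inside the plug, blinded. Next time, use growth factor reduced Matrigel, mix without introducing bubbles and inject away from the inguinal fat pad. Freeze part of each plug for Oil Red O too, since paraffin processing removes lipid.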